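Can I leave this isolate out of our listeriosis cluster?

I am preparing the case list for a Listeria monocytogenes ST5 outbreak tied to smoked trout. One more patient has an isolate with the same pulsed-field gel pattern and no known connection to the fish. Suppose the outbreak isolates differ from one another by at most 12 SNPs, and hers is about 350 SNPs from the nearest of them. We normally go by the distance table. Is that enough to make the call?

Exclude the isolate on distance, as you normally would.

Distance becomes unreliable when an unlinked Listeria isolate lies only a few SNPs or core alleles from the outbreak. Such an isolate can be closer to some members than they are to each other, and a UPGMA dendrogram of core genome alleles can draw it inside the outbreak clade. Those close calls are the ones that need neighbor joining and a whole-genome phylogeny.

Your candidate would be about 350 SNPs from a group that spans 12, a gap nearly thirty times the width of the whole outbreak. With that many differences, the answer does not hang on a few sites or on how a tree is built. The shared gel pattern is no contradiction, because a gel compares the sizes of large restriction fragments and most single-base changes leave those untouched.

Record her isolate as a gel match that is genetically distinct from the outbreak strain, give the two distances, and leave her off the smoked trout case list.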